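A sample goes on changing until something stops it, and many apparently final treatments don't.

Blood dried on a card looks inert. Extract it into water, though, and its content of the metabolite NAD+ can climb even in the freezer, probably through surviving enzymes. Adding acetonitrile before freezing largely prevents the rise.

Boiling in detergent seems equally conclusive. Yet SpyCatcher and SpyTag, two proteins that bond permanently, can apparently continue pairing afterwards, possibly because SpyCatcher refolds. Stored samples then exaggerate how much had joined at sampling time.

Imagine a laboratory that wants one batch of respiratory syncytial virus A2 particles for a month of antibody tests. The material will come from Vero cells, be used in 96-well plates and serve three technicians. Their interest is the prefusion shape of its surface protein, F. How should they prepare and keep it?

Like those stored extracts, the batch will have time to change. F snaps irreversibly into another shape, so antibodies against the original would be missed. No enzyme is needed, so the shape itself must be secured.

Leaving the virus untreated fails: prefusion F can be scarce after sonication and nearly vanishes in three refrigerated days. Harvest gently when the prefusion share is highest, testing from about 60 hours. Fix immediately for 12–24 hours at room temperature, titrating around 0.05% formaldehyde. About 0.01% permits decay, while about 0.27% nearly abolishes antibody binding. Dialyse into 550 mM salt, verify inactivation and store at −80 °C.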